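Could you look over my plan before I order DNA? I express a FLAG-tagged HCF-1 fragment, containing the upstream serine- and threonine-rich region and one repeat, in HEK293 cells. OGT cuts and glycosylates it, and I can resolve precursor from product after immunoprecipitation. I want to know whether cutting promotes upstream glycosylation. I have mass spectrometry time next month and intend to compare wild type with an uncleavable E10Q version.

Make a docking mutant your main uncleavable construct, and confirm the result with a repeat deletion. The glutamate you plan to replace normally weakens binding to OGT loaded with UDP-GlcNAc. E10Q still docks, binds more tightly and cannot be cut, so it probably keeps OGT from the upstream region. Glycosylation would fall even if cleavage contributed nothing.

1. Change repeat threonines 17, 19, 21 and 22 to alanine, leaving glutamate 10 intact. The upstream region can still recruit OGT on its own.

2. Remove the entire repeat in another construct. Keep E10Q only as a comparison for trapping.

3. Before ordering, check the predicted tryptic peptides. If the upstream region needs extra lysines for coverage, put them in every construct, and verify that they change neither cleavage nor overall glycosylation.

4. Confirm by FLAG blot that the mutants remain uncut. Compare their OGT binding with UDP-GlcNAc present, because using UDP or no cofactor masks the tighter binding of E10Q.

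5. Excise the wild-type precursor and product separately, and run them by LC-MS/MS alongside the mutants. For the same upstream peptide, calculate each glycoform's fraction as its signal divided by the summed signal of all forms, unmodified included.

6. Read the distributions together. If the docking mutant, deletion, precursor and product agree, cleavage has little effect. A drop in E10Q alone is a mutation artifact. A change shared by the docking mutant and deletion could mean either lost cleavage or lost recruitment, so check whether your upstream region binds OGT alone.

Book enough instrument time for independent transfections. The evidence behind this advice rests on few replicates and mainly one peptide, so judge any decrease against your own variation. Tighter binding has been measured in vitro, but trapping in cells remains an inference, and you should describe it that way.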